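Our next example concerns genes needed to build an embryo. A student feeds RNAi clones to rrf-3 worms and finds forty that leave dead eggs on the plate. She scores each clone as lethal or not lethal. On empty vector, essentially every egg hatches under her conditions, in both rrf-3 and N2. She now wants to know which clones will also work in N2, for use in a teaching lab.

She should simply repeat the feeding in N2 and keep the clones that reliably kill embryos. That means using mothers of the same age, running replicate plates beside empty vector, and including a known lethal clone to show that the feeding worked. She should expect a shorter list, since knockdown is often weaker in N2.

Now, when would moving out of an enhanced strain need more thought? Suppose she were measuring something that could rise or fall, such as dye uptake. A few hits might then change direction, perhaps because the strains differ in how deeply a gene is silenced or in which tissues respond. She would need two-sided tests and a separate category for those genes.

But look at what she scores. Her controls hatch, and a clone either kills or does not. There is no opposite phenotype to overlook, so the ordinary confirmation is right. A clone that fails to transfer just shows a lost phenotype. She leaves it out of the teaching lab, without concluding that the gene is dispensable.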